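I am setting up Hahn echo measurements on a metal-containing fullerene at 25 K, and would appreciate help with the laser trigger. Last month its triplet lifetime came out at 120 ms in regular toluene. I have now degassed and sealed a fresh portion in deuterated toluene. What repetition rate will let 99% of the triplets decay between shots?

Most people would put 120 ms into f ≤ 1/(4.6τ) and choose 1.8 Hz. However, your triplet decays so slowly that the solvent's small contribution counts, and deuterating it can extend the lifetime even of a hydrogen-free cage.

Assume roughly 170 ms for now, which allows about 1.2 Hz. Support for that estimate is limited, so measure the sealed sample first. At 0.6 Hz, track the echo for a full second after excitation, fit the slow tail once polarization has relaxed, and calculate your trigger rate from that lifetime.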